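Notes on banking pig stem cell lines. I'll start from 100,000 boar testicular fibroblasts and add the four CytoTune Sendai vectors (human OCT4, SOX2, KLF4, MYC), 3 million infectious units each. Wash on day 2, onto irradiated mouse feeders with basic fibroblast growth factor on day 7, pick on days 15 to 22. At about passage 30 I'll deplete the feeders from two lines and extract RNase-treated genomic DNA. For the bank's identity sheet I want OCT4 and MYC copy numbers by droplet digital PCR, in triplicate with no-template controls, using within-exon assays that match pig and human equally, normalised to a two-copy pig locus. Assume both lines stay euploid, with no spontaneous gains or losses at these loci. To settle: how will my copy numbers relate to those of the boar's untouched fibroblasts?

Because your assays recognise human and pig sequences equally, any integrated vector copy would count. Sendai, however, replicates as RNA in the cytoplasm and has no DNA stage. Capture by a cellular reverse transcriptase would be exceptionally rare, and lingering vector RNA will not amplify in RNase-treated DNA without reverse transcription.

The feeders could contribute DNA despite irradiation, if your conserved assays also recognise mouse. Even with full cross-reaction at the targets and none at the reference, 2% residual feeders would add only about 0.04 copies. Reasonable depletion makes this negligible.

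Rapidly dividing stem cells also contain partly replicated genomes, which can shift ratios modestly if the target and reference replicate at different times. That might move a reading off an exact integer, but is unlikely to resemble a whole extra copy.

Both lines should therefore have the same OCT4 and MYC copy numbers as the untouched fibroblasts, nominally two each per diploid genome. If a within-exon assay also detects a pig pseudogene, the count will be higher by the same amount in all three samples. Run the parental DNA alongside and record that shared value on the identity sheet.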